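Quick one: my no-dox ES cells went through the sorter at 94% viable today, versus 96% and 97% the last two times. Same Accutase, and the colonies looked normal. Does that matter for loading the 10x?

No, 94% is fine, so go ahead and load as usual. It is comfortably above the 90% that is ideal for 10x, and a drop of two or three points is ordinary variation between preps, especially with normal-looking colonies. If you gated on live cells, what you collected should be cleaner still.

Just base the loading volume on a fresh count of the sorted cells, because sorter event counts tend to overestimate what is in the tube. Keep them on ice, mix gently just before pipetting, and aim to load within about 30 minutes.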